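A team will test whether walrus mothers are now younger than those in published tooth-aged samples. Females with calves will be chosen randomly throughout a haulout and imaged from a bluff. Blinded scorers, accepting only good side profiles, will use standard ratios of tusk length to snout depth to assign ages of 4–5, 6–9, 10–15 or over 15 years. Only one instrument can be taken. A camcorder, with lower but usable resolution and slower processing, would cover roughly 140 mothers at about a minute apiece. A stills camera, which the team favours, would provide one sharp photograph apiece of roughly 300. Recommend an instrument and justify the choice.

Three hundred mothers against 140 looks like a twofold advantage, but the number that matters is how many reach the scorers in good side profile. How often would one photograph catch that? Hauled-out walruses face various ways, rest their tusks on neighbours and hide one another. If headings were random and scorers tolerated 15 degrees either side of perpendicular, about a sixth would qualify. A photographer can improve on that by timing the shot, but covering 300 in the same session allows under half a minute each. Even doubling the chance rate gives only about 100 usable mothers.

What does a minute of video buy? Its 1,500 or more frames are far from independent, and a sleeping animal may never turn. Still, any mother who lifts or swings her head need pass through profile only for an instant, and that instant can be picked afterwards. If 70 to 80 percent do so, video yields about 100 to 110. These are rough assumptions, but they show how easily the advantage of stills could disappear.

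Would sharpness restore it? The age classes are broad and the video resolution is usable, so extra pixels should matter less than viewing angle. Tusks foreshortened relative to the snout could push a borderline female into a younger class, mimicking the very change being tested. Blinding does not prevent that, whereas a sequence lets scorers find the squarest view. Likewise, random selection protects the initial sample, but rejecting most of it risks bias if posture or position in the herd varies with age.

With around 100 mothers, the standard error on an age-class proportion is at most five percentage points. Even 150 accepted stills would lower that only to four, a small gain beside those possible biases. Slower processing costs desk time, while a missed profile cannot be recovered after the trip.

Take the camcorder, film each randomly chosen mother for the full minute, and have the blinded scorers measure her best side-profile frame.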